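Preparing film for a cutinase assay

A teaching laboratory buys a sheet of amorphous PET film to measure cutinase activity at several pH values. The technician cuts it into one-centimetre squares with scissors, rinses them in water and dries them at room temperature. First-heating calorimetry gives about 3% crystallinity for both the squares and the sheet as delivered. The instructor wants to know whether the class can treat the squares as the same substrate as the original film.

The usual approach is to compare crystallinity before and after preparation, and its flaw is that it counts all noncrystalline PET as equally digestible. That matters after grinding, which can turn mobile amorphous material into a rigid amorphous form that resists enzymes, probably through frictional heat. Crystallinity may barely move, so a ground sample also needs the height of its heat-capacity step at the glass transition compared with that of the starting material.

These squares, however, were cut with scissors and dried without heat. A scissor cut deforms a narrow edge and leaves the broad faces, where nearly all the hydrolysis occurs, as they were. Nothing in this preparation would convert an appreciable share of the polymer, and the ordinary comparison is sufficient.

For each scan, subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy and divide by 140 J/g. Both materials give about 3%, so the instructor can accept the squares as equivalent to the sheet and give each reaction the same area of film.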